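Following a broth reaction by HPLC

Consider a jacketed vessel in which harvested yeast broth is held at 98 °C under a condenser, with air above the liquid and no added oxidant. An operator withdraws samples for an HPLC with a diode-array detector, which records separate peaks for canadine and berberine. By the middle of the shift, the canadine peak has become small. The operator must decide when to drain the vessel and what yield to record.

The berberine peak should govern both decisions. Whatever the detector, a shrinking canadine peak shows only that molecules have begun a four-electron oxidation. They probably spend many hours in partly oxidized forms before completing it. Draining early therefore sacrifices potential product: a day and a half of heating can deliver around four times as much as four hours.

Calibrate each compound separately, since they absorb light differently, and assay a sample of the unheated charge. Take replicate samples at 4, 12, 24, 36 and 48 hours, keeping aeration steady and correcting for any evaporation. Drain when berberine no longer rises beyond replicate error across an interval of many hours. Two similar injections an hour apart cannot establish this.

For the yield, subtract the moles of berberine originally charged from the moles finally present, and divide by the moles of canadine charged. Values from about one third to 80% are plausible. Because the causes of this spread are unknown, each new vessel or medium needs its own product curve.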